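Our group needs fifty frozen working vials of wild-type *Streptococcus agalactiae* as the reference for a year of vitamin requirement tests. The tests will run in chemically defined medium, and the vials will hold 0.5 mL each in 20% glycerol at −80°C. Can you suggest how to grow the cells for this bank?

You are expanding a population that will afterwards stand for the original. If the expansion is hard on the original type, variants that suffer less will contribute more than their share of descendants. In yeast carrying a CRISPR plasmid with two GAL1 promoters, the best-growing colonies tend to be unedited, probably because they have shed the costly machinery.

For you, the tempting hardship is growing the bank in the test medium so that it comes ready adapted. You could freeze a selected mixture into every vial and overrate wild-type growth all year.

Mutants of the fatty acid synthesis repressor FabT can reach a fifth or more of the population after one to three defined-medium overnights. Streak your master stock on Todd Hewitt agar, grow the bank in Todd Hewitt broth, and sequence *fabT* from the pooled cells. For each test, revive in that broth, wash twice in vitamin-free defined medium, and only then inoculate the test media. Check *fabT* again in whole endpoint cultures, particularly any that grow late.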